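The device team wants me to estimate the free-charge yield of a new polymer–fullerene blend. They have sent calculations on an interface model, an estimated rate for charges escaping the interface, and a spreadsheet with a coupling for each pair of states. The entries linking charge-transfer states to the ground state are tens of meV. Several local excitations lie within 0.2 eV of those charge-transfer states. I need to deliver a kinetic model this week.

My yield depends on escape competing with recombination, so I must first ask where those couplings came from. If they are two-state fragment charge difference values, I distrust them. That formula multiplies the off-diagonal charge difference by the energy gap, so the remote ground state magnifies any contamination from nearby excitations. Recombination couplings can be 30- to 100-fold too large despite fairly clean charge-transfer character, while separation couplings change no more than roughly threefold either way. With rates going as V², I could wrongly condemn this blend.

I'll assemble the donor-minus-acceptor charge matrix for the ground state and all low-lying excitations, bright ones included. Diagonalizing it gives me neutral vectors near 0 and charge-transfer vectors near ±2. I'll express the Hamiltonian in that basis, rediagonalize within each group, and take the elements between groups. Once extra states stop changing them, they go into Marcus–Levich–Jortner rates, alongside escape and internal conversion.

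Other groups have had mixed results, so I'll calculate the yield with both coupling sets and request a measured decay to check against.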